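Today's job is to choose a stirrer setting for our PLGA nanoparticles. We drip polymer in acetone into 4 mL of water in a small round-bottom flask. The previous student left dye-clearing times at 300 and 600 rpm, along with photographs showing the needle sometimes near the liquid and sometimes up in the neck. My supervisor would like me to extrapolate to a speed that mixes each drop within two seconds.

Those photographs stop me from extrapolating. A fall of a few centimetres can cut mixing time roughly five- to eightfold, against three- to fivefold for doubled speed, so needle position could outweigh the only variable recorded. I can't apply a fixed correction either, since height may do nothing when stirring is weak.

I'll start again with the needle clamped 0, 1.5 and 3 cm above the liquid, each at 200, 400 and 800 rpm. With the flask backlit in a flat-sided water bath, I'll neutralise acidified methyl red and thymol blue with one drop of equivalent base, filming four repeats per setting at 240 frames per second. For a fixed region, I'll track the standard deviation of normalised green intensity and time its 95% approach to the mean of the last ten frames. Gaps within the scatter stay unranked.

The factors I'm expecting come from a single geometry, so my flask may differ. Size, polydispersity and yield from real batches will settle the choice, which I'll report as a height and a speed.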